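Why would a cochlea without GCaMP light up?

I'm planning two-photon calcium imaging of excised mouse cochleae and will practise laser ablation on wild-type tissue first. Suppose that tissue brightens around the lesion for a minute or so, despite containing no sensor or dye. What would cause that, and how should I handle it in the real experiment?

Most people would recheck the genotype, but indicator-free cochlea really can brighten, both spontaneously and after damage. The cause is uncertain, with supporting-cell shrinkage and altered endogenous fluorescence both possible. Its duration resembles averaged GCaMP responses, and PPADS can reduce the activity outside the immediate response, so neither test proves calcium.

Lesion several sites in about three age-matched wild types, matching your GCaMP settings and analysis, and compare raw changes. If theirs are negligible, proceed normally. Otherwise, include wild types in every condition and count only the clear excess in verified expressing cells.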